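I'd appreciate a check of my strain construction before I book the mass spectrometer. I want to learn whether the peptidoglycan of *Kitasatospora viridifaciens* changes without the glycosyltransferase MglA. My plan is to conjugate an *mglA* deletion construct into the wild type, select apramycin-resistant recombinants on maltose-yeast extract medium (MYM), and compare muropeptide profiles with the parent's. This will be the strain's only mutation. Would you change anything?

Your plan is suitable. The wall gene that causes trouble at this stage is *murG*: its deletion cannot be picked up by MYM selection in the walled strain, although mutants obtained on high-sucrose L-phase medium go on to sporulate normally on MYM. For that target, routine selection would lose a viable strain and falsely suggest essentiality.

You are removing only *mglA* from the wild type, so MurG is still present. The *mglA* deletion comes through readily on MYM, and there is no reason to prepare special medium or divide the conjugation.

Select with apramycin as intended, identify double crossovers by loss of the vector backbone, and streak them to single colonies. Use PCR to check both junctions and the absence of intact *mglA*. Keep a few independent isolates, so that a peculiarity of one clone isn't mistaken for an effect of the deletion. Grow those and the parent under identical conditions, and harvest at the same stage for muropeptide analysis.

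Go ahead on MYM, and book the instrument once the genotypes are confirmed.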